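A hasty reader would call a peptide useless on seeing that it leaves sodium conductance unchanged in resting neurons. Yet it lowers conductance in sensitized neurons. It detaches channels from their anchor, which probably matters most when extra channels reach the surface.

Similarly, a mutant DNA repair protein can pass a test at ordinary salt and falter at slightly higher salt, which the normal protein tolerates. Low salt possibly props up weak contacts between proteins. Both undemanding tests conceal a real effect.

**Exercise**

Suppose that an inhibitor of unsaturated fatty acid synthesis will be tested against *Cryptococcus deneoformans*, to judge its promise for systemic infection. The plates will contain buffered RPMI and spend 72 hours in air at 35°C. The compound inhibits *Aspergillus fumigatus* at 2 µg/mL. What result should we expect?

**Solution**

This assay also omits part of the real setting, and a vulnerability that depends on that part will go unseen. Air stands in for rest or low salt, and tissue CO2 for the challenge.

Expect a possible false negative. In the related *C. neoformans*, such an inhibitor can seem inactive in air yet work at 5% CO2. Whether this species follows suit cannot be deduced.

Before dismissing it, add an identical plate in 5% CO2, matching temperature and time. Check that CO2 alone permits adequate growth. A reproducible fall of fourfold or more in the inhibitory concentration would show that air underestimates the compound.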